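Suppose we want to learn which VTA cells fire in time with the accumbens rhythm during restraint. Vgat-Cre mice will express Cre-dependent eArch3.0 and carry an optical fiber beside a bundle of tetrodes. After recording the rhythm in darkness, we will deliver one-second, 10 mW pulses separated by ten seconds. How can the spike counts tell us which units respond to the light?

Divide the pulse series into equal time bins. For each unit, define D = mean light-off count − mean light-on count. Spiking is irregular, so even an unaffected cell will sometimes give a positive D.

If light does nothing, the bin labels are interchangeable. Shuffling them 30,000 times and recalculating D therefore gives the differences expected by chance. Accept a unit when its real D exceeds 95% of them.

Pooling the illuminated bins treats the light's effect as steady. That becomes a concern with prolonged illumination: at 10 mW in restrained mice, eArch3.0's downstream effect ebbs over a minute, whereas eNpHR3.0's lasts half an hour. Long exposures call for eNpHR3.0 and, as labs disagree on persistence, a check of firing throughout.

Here each pulse ends after one second, well before that decline develops, and the rhythm is recorded without light. Responsiveness is all the test needs to establish. Keep eArch3.0, pool the pulses, and examine the accepted units' timing against the rhythm.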